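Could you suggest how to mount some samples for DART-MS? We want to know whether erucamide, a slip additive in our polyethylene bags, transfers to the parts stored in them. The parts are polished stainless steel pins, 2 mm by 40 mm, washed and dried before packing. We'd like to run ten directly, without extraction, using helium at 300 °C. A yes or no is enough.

Whenever an untreated object goes into that stream, I ask whether some of the object could leave with the gas. Powders blow away, and even whole dried leaves can scorch and flake, leaving debris in the inlet that shows up in later spectra. But this takes a material that can crumble or burn. Solid, polished steel does neither at 300 °C, so what leaves your pins will be vapour from the surface film that you want to measure.

Simply hold each pin by one end in clean metal forceps, with the other end in the stream, for about 30 seconds. Use positive mode and look for protonated erucamide near m/z 338.342. A washed pin that has never been bagged is your negative control. Put the pins on a heatproof surface afterwards.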